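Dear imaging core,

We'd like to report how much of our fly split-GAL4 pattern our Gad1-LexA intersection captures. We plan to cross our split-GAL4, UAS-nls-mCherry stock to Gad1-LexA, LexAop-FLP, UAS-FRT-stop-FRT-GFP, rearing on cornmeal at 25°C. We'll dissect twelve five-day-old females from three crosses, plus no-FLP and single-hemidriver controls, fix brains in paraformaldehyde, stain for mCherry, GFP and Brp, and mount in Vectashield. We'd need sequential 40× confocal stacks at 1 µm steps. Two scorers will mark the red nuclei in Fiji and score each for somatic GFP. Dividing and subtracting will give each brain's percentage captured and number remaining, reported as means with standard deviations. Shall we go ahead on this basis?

The quantity you want is the share of split-GAL4 cells that this intersection labels, so I'm checking whether either count could be distorted. The mCherry reporter needs only split-GAL4, while GFP also needs the stop cassette removed. Because excision leaves the mCherry transgene intact, captured cells stay red and remain in the denominator. The division and subtraction therefore refer to the same population.

Timing is my next thought. FLP has had development plus five adult days to act, whereas GFP needs roughly hours to a day to become detectable, so few cells should be caught between excision and visibility. Weak Gad1-LexA expression could leave some cassettes unflipped, and transient developmental expression could permanently flip others. Both would matter if you were estimating how many adult cells are GABAergic, but here they are part of what the intersection captures.

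Could two UAS reporters compete for a limited supply of reconstituted GAL4? Together they add only a few tens of binding sites at most, and both products accumulate and are antibody stained, so I doubt competition would erase either signal. The no-FLP control will expose cassette leak, and the single-hemidriver controls will expose expression that doesn't need both halves.

As for the optics, fly neuronal nuclei are roughly 3 to 5 µm across, so 1 µm steps should sample each several times. The surrounding cytoplasm is thin, but a high-aperture 40× objective resolves roughly 0.3 µm laterally, which should let scorers assign GFP to the right soma. Sequential acquisition limits bleed-through, and any mild dimming with depth should matter little for a yes-or-no call on stained cells.

I'm fairly confident that none of these risks would materially distort the percentage captured or the number remaining, as you have defined them. Please go ahead as planned.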